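Scraping a mouse's intestine is meant to collect its lining quickly for protein analysis. But the transporter LAT4 can end up too degraded to measure, probably because scraping mixes broken cells with digestive enzymes. Washing the tissue and releasing its tiny projections intact gives usable protein.

Worm researchers face something similar when they soften an animal's cuticle with warm detergent and protease. Plenty of RNA comes out, but in pieces, probably because nucleases keep working during the slow digestion. In each case, an apparently harmless interval lets the material alter before anyone examines it.

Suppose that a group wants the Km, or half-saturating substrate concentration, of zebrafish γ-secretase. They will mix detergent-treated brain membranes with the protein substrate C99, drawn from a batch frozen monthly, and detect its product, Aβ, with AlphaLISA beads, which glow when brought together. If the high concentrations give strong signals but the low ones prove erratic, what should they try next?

The unexamined interval in this plan is the substrate's stay in the freezer. Cold does not stop every change, and a strong maximum signal may conceal damage just as a good RNA yield does.

In the closely related AlphaScreen assay, frozen C99 can perform well at saturation yet give scattered, lagging or stepped readings at low concentrations, particularly after a week at −80°C. Aggregates probably draw beads together, exaggerating small amounts of product and shifting Km unpredictably. With fish enzyme and different beads, that is a suspicion to test. And because the likely trouble is clumping, the gut and worm remedies against destructive enzymes don't carry over.

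The group should purify C99 and use it at once, alongside the frozen batch. They should then serially dilute low-substrate reactions from each, since synthetic Aβ standards can miss the artifact. Calibrated at matching C99 levels, a fourfold dilution should report a quarter as much Aβ. They should fit Km to fresh-substrate reactions that pass this test.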